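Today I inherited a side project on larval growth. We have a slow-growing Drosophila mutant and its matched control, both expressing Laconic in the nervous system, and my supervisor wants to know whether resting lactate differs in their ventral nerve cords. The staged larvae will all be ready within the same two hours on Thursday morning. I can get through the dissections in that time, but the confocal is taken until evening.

I need not assume this requires living tissue. In adult mushroom bodies, Laconic still reports relative resting differences after brief cold fixation. Larval cords are unvalidated, so I will first bathe some in 40 mM lactate or PBS alone, fix them for 40 minutes in ice-cold 4% paraformaldehyde, and image after the same wait I face on Thursday. If lactate clearly lowers YFP/CFP, I will dissect both genotypes in PBS, process them identically and compare one ratio per animal, reading higher as less lactate. If it does not, I will arrange live imaging.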